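Imaging fluorescent cargo is meant to reveal whether yeast can import proteins into peroxisomes. Yet a transport mutant can look normal, because the carrier, Pex7, is so plentiful that deliveries continue. Make the carrier scarce, and the defect appears.

Likewise, screens for drugs against Yersinia protein secretion can use a reporter gene that dims when secretion stops. Modest inhibitors leave it bright, probably because dimming requires a strong block. In both tests, part of the activity gives all of the signal.

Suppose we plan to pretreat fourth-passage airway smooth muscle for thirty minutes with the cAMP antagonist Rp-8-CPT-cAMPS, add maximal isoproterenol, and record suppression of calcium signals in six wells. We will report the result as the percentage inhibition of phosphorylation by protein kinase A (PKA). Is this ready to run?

A fully driven response is standing in for an upstream activity that it may barely need. PKA could be spare, like the carrier, and calcium as unresponsive as the reporter. We might report zero despite substantial inhibition.

Each readout has its own reserve. In vascular muscle, this antagonist abolishes phosphorylation evoked by a cAMP analog and partly reduces that evoked by a receptor, while maximal function survives, probably on a small saturated kinase pool. For airway cells that is a suspicion. So add PKA-substrate blots, with 8-Br-cAMP as the analog control, and collect full isoproterenol curves for both readouts, with and without antagonist. Take your percentage from the blot.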